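A microscopist would naturally assume that agarose does nothing but keep cells in place. Yet embedding aquatic microbes in it before attaching a fluorescent label raises the background, possibly because the gel retains dye. Faint cells disappear into the glow, and too few are counted as active.

The builder of a fluorescent peptide sensor might think the same of the protein fibres that carry it. After stripping and refolding in low salt, however, the sensor stops responding, probably because its vacant pocket clings to the oppositely charged fibre. In both cases, a mere mounting material seems to interact with what it touches.

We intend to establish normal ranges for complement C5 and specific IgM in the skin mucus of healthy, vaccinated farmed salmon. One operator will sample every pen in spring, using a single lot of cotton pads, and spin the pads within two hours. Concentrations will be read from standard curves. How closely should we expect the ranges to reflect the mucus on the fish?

This plan also trusts a high-surface material to leave dissolved molecules alone, although its countless weak contacts may trap them. Cotton corresponds to the gel or fibre, and our proteins to the dye or sensor. Since we discard the solid, expect both ranges to be too low, presumably through binding. Healthy fish sampled another way could then look abnormal.

A single lot can give repeatable losses. Cotton loses both proteins from salmon mucus, whereas wipes preserve specific IgM but lose C5, and gauze does the reverse. There is no general correction factor, so proceed as follows.

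1. Scrape about twenty spare fish.
2. Give each candidate absorbent a 300 µL aliquot from each fish, and keep an absorbent-free control.
3. Spin all through identical filters and assay together.
4. Calculate recovery as 100 × absorbent concentration / control concentration.
5. Build each protein's range using a material with high, consistent recovery.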